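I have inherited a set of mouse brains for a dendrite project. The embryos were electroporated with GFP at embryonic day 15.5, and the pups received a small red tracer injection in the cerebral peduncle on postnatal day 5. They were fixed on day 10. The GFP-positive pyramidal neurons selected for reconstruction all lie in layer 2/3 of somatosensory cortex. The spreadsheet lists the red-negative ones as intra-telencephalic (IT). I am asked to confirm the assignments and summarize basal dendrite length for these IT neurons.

My first question is whether a missing red signal could be hiding some other kind of neuron. It could if I were working in the deep layers with early birth dates. A small peduncle injection mostly picks up cells born on embryonic day 13.5 and leaves the day 12.5 cohort dark, although that cohort lacks callosal labeling too. Putting those cells in the IT column can turn the birth order around. For that job I would want the corpus callosum saturated with tracer on postnatal day 5, ahead of pruning.

But these cells were electroporated on day 15.5 and sit in layer 2/3. The early cohort had left the ventricular surface well before the plasmid arrived, and it settles much deeper. Pyramidal neurons in layer 2/3 of this area are IT, so their position already supports the assignment. I can keep the spreadsheet's labels without asking for more surgery.

My plan is the usual one.

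1. I will match each brain to its electroporation record and confirm the area and layer boundaries with the nuclear stain.
2. I will check that each selected cell has a pyramidal shape and enough GFP to follow its thin branches.
3. I will look for red cells in layer 5B as a routine check on the injection, and inspect any apparent red signal in a selected cell for bleed-through.
4. I will exclude arbors badly cut by the section surface, using a rule fixed before measuring.
5. I will trace the basal dendrites and add their segment lengths to get one total per neuron.
6. I will average within each mouse, then report the mean and spread across mice.

I will describe the sample as layer 2/3 IT neurons electroporated on embryonic day 15.5 and measured on postnatal day 10. I can start tracing with the material I have.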